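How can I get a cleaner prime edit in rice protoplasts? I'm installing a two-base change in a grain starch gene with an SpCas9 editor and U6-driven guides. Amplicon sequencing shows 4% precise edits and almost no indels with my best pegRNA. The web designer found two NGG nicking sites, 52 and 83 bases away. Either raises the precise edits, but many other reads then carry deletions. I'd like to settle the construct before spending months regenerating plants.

The extra indel reads in data like these arise largely when both strands are nicked at once. Your two guides allow that because they recognize unedited DNA. A PE3b guide matches the edited allele, so it mostly nicks afterward. It has to overlap the edit, and an NGG-only search often finds nothing in so small a window. SpCas9 also uses NAG weakly, and allowing it roughly doubles the candidates.

1. Write out the original and edited alleles. In the edited one, scan the strand opposite your pegRNA protospacer for 20 bases followed by NGG or NAG.
2. Keep targets where your change alters the protospacer or creates the PAM. Do not reject any for being too near the first nick.
3. Test these first, favoring new PAMs and changes within about ten bases of the PAM. Choose NGG when selectivity is similar. An NAG that becomes NGG is only partly selective, as the original can already be nicked.
4. Use remaining slots for NGG guides 40–100 bases away, such as your current pair.
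5. If a spacer starts with another base but has G second, consider trimming it to 19 bases for U6 instead of adding a G. This advice is extrapolated from pegRNAs.
6. Sequence replicate transfections with untreated and pegRNA-only controls. Using precise, indel-free read fractions, calculate editing as (treated − baseline)/(1 − baseline), where baseline is the untreated value.
7. Set an indel ceiling. Among guides below it that improve on the pegRNA alone, select the highest editing-to-indel ratio. If there are none, build the construct without a second nick.

The case for NAG rests on very little evidence, from mammalian work, and some such guides may do nothing in rice. An inactive guide also gives clean reads, which is why the pegRNA-only comparison is essential.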